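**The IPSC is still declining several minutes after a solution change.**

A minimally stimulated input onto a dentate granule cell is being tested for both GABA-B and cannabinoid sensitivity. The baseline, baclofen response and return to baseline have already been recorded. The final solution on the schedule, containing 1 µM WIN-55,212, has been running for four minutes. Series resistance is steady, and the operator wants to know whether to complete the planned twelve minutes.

A gradual decline is expected, because WIN equilibrates slowly in tissue. Long exposures become a problem when another modulator must be tested afterward, since the drug is then hard to wash out. That sequence calls for a brief pulse under fast perfusion and confirmed recovery. Here the baclofen measurement is finished and WIN comes last, so residual drug has nothing to contaminate. Complete the application, extending it if needed to reach a plateau. Compare the mean amplitude, including failures, with the period just before WIN, and then discard the slice.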